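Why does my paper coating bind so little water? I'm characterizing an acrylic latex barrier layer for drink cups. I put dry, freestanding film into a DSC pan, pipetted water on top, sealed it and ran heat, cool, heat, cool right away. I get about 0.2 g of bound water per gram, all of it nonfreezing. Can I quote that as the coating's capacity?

Best answer: Immerse fresh, preweighed film in plenty of deionized water for a week before it goes into the pan, then repeat your scan. Your run probably ended before water had worked through the coating, and those cycles are no substitute for soaking. The true capacity could be up to about double your figure, with a freezing bound fraction appearing near −45 °C. Evidence covers only a few acrylics, so weigh a spare piece daily and call the result a capacity only if its mass levels off.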